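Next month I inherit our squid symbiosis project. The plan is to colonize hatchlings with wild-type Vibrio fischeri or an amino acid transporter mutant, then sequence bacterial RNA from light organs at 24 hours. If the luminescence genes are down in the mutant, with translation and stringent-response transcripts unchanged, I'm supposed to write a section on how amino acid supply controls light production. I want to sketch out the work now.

What catches my eye is that a strain with impaired uptake will be relying on an animal for its food. A transporter mutant living in host cells can become broadly unable to induce genes, even with ordinary levels of translation and stringent-response transcripts. Whether that happens in a light organ is unknown, so I should test it before crediting a luminescence-specific signal.

Both strains need an inducible fluorescent reporter unrelated to quorum sensing or amino acids, and I'll verify it in culture first. I'll give separate groups of colonized squid inducer or vehicle, soon after colonization and at 24 hours. With an independent stain marking all the symbionts, I can divide fluorescent cells by total cells and compare with wild type of the same age.

A dark wild type, or a mutant dark at both times, sends me back to work on the assay. If the mutant alone goes from responsive to unresponsive, my section will describe a general induction defect. If both light up at 24 hours, I'll investigate luminescence regulation and local conditions in the organ.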